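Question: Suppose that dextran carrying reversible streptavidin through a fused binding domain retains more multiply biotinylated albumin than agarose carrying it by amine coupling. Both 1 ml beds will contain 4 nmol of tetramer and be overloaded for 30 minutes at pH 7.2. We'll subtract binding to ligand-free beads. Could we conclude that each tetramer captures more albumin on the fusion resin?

Best answer: Albumin sticking to the supports is the obvious objection, and your blanks account for it.

You are inferring performance per molecule from uptake per bed. That can mislead when attachment methods install different numbers of binders. Anchored streptavidin, probably because its extra domain needs room, saturates at about a third of the density reached by amine coupling at 1 mg/ml. It can then bind half as much per ml while doing better per molecule.

That distortion requires unequal densities, however, and both your beds contain 4 nmol in 1 ml.

So yes, your conclusion would hold. Capacity is density multiplied by targets bound per ligand, and with the first factor equal, a reproducible difference belongs to the second. Run the comparison as planned, subtract flow-through and washes from input, apply your blanks, and divide the nmol retained by four to report albumins per tetramer.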